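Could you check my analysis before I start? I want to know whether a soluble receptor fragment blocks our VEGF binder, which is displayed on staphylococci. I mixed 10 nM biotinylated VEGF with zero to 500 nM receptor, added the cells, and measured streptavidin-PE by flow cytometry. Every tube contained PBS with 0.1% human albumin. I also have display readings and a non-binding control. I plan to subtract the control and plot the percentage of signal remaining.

Go ahead with that plan. An extra, unrelated VEGF binder would be needed to set the baseline if you were titrating albumin into hundreds of micromolar, where binders can brighten while negatives stay flat. Your albumin is only about 15 µM and is identical in every tube, so it cannot tilt this curve.

Subtract the non-binder, divide by display level, and express each value as a percentage of the receptor-free sample. A concentration-dependent fall indicates that the receptor interferes with your protein's binding to VEGF.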